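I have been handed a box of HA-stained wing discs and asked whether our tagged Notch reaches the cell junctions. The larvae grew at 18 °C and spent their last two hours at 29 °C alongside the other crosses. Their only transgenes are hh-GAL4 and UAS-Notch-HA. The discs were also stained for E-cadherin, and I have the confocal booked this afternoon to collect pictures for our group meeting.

I will image the junctional planes across the posterior compartment and compare HA with E-cadherin, using anterior cells for background. A two-hour shift would need different handling if it released GAL4 from Gal80ts. Expression would then be just beginning, with scattered cells holding Notch in perinuclear endoplasmic reticulum, and empty junctions would mean little. These larvae carry no Gal80ts, however. GAL4 works at 18 °C too, so the receptor has been made for days. I can read the staining as an ordinary steady-state distribution and look for the usual subapical honeycomb.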